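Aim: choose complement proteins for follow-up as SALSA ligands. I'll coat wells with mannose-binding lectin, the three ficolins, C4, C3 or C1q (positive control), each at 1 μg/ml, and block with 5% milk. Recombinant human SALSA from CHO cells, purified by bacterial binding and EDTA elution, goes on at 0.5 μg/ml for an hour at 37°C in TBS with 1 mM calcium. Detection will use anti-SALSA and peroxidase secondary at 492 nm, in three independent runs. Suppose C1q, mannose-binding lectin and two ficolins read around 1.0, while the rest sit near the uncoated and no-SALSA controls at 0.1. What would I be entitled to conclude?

The obvious reading is that SALSA binds immobilised mannose-binding lectin and two of the ficolins, as well as C1q. The signals are about ten times background. Low no-SALSA wells exclude the antibodies recognising the coated proteins, and low uncoated wells exclude SALSA simply sticking to milk or plastic.

What could undo this is EDTA carried over from the elution, since many SALSA and lectin interactions need calcium. To matter, it would have to approach the 1 mM calcium in the well. As a rough example, even an undialysed stock containing 5 mM EDTA and 50 μg/ml SALSA would contribute only 0.05 mM after dilution. Chelation would also be expected to suppress binding, so it would not explain strong, selective positives. Every test well receives the same SALSA solution, and the C1q control works in it.

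The reading therefore holds. If the pattern repeats in all three runs, I can conclude that recombinant SALSA binds these four surface-bound proteins under the conditions used. C3, C4 and the remaining ficolin show no detectable binding in this format. Similar absorbances at one concentration do not establish similar affinities, so I won't rank the hits.

I'll take mannose-binding lectin and the two positive ficolins forward, keeping C1q as the reference. The next steps are SALSA titrations, calcium versus EDTA, and sugar competition to characterise each interaction.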